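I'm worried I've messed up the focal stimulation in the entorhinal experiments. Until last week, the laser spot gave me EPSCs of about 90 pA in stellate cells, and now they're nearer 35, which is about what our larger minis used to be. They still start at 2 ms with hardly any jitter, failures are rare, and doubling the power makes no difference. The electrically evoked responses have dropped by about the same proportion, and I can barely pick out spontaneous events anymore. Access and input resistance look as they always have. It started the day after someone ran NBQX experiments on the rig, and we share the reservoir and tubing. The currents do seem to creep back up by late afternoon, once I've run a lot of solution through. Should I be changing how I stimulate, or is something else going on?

Keep your stimulation as it is. This looks very much like residual NBQX in the shared reservoir and tubing, and nothing suggests you've done anything wrong.

The short latency, low jitter, rare failures and indifference to power show that the laser is still firing the axons reliably. Optical, electrical and spontaneous events have all shrunk together, as expected from partial AMPA receptor block. NBQX works at submicromolar concentrations, so a little carryover is enough, and residue leaching into standing fluid overnight would explain why you recover by the afternoon.

1. Replace the tubing and use a clean reservoir, including new connectors, stopcocks and the bubbling stone. This is quicker and surer than rinsing.
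2. Wash the chamber, slice anchor and inline heater thoroughly with distilled water, then 70% ethanol where the materials tolerate it, then plenty more water. Make fresh ACSF in clean glassware.
3. Record first thing in the morning from a fresh slice, with your usual laser settings. EPSCs near 90 pA across a few cells, with clearly visible spontaneous events, would largely settle it.
4. If you want direct evidence, keep the old line and let ACSF stand in it overnight. Take a baseline through the clean line, then switch to the old one. Optical and electrical responses should fall together and recover slowly on washout.

If the currents stay small, try slices from the same animal on another rig with independently made solutions. Recovery there points to remaining contamination, your stocks or your recording setup, so check amplifier gain with a model cell too. You can also measure the NMDA component at +40 mV with inhibition blocked. If it matches your earlier recordings, release is intact and the problem lies with AMPA receptors.

Flag everything recorded since the NBQX day and leave it out of amplitude and mini analyses, including the afternoon cells, whose recovery may be incomplete. Let the other users know, as their data may be affected too, and keep a separate, labelled reservoir and line for antagonists.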